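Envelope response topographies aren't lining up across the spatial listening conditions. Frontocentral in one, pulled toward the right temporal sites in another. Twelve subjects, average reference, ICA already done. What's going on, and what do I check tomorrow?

My best bet is that the response is weaker in the right-shifted condition, so noise is shaping the map. Spatial manipulations can reduce the effective modulation at the ears, and temporal electrodes pick up jaw muscle activity. Next would be one or two subjects, a bad channel or uneven ICA cleaning. A real shift is also plausible, especially for sounds on the left, since auditory cortex favors the opposite side and envelope responses often lean right.

Tomorrow, start by plotting each subject's maps at the response frequency and at neighboring frequencies, with equal trial counts and a shared color scale. If you're tracking speech, use mismatched envelopes for the noise map. A right temporal patch in both maps points to noise. In that case, average trials before taking spectral amplitude, subtract the noise floor, and see whether the patch survives.

Then recompute the group map leaving out one subject at a time. If someone drives it, inspect their right temporal channels, interpolate any bad ones and redo the average reference. Check that each person had one ICA solution across conditions, with the same components removed. If not, refit on the pooled data. Compare maps before and after cleaning too, because a rejected component can take auditory signal with it.

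If the patch is stimulus-locked and consistent across people, see whether it changes with sound location. A broad shift with a delay of tens of milliseconds suggests cortex. A tight spot beside an earphone with almost no delay suggests transducer pickup, which you can confirm by recording with the insert tube clamped and reduce by moving the transducer away from the leads.

To test a surviving difference, scale each map by its global field power and run a within-subject permutation test on map dissimilarity, which separates shape from strength. If that's inconclusive with twelve people, report amplitude from an independently chosen frontocentral cluster and treat the lateralization as exploratory.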